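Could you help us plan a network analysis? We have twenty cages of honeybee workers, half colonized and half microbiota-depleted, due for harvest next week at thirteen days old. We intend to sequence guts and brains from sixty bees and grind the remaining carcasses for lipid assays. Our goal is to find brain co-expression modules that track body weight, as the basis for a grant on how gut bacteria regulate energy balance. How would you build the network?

Please keep those carcasses unground and unwashed at −80°C, because you need their cuticular hydrocarbons first. From about day 8, even incubator-reared workers include both nurse-like bees and lighter, forager-like ones. The brain genes separating them can outnumber microbiota-responsive genes roughly ten to one. Your strongest weight-linked module could therefore reflect maturation unrelated to bacteria. Gut expression is much less affected.

1. Harvest well beyond sixty at random, adding nurses and pollen foragers from the original hives. Take body and gut weights and blind hypopharyngeal gland scores.
2. Give each gutted abdomen ten minutes in hexane, run GC–MS, and cluster the hydrocarbon proportions. Name clusters from the hive bees, checking that forager-like ones have lower weights and smaller glands.
3. Then pick sixty brains with states balanced between treatments. Pick randomly if colonization itself shifts state, since that shift belongs in your proposal.
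4. Test each module against weight, treatment, state and batch, with cage within colony as random effects.

The payoff from adjusting has not been tested directly, so show both versions and check whether weight correlations persist within each state.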